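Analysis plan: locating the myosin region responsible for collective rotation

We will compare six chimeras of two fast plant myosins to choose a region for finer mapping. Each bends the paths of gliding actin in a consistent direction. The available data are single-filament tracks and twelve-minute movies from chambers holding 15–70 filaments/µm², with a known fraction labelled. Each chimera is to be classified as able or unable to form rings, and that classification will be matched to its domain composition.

Chimeras will be classified only at matched, moderate density. Scoring every movie as it stands could blame a domain for overloading, since crowding delays and suppresses rings, apparently by stabilising flow-aligned streams.

We will compute density as labelled count/(area × labelled fraction) and repeat crowded chambers near 15 filaments/µm², washing out unbound actin before adding ATP. Recordings will last twenty minutes, with scoring after ten. Because this target derives mainly from one motor, any negative chimera will be retested at neighbouring densities and for longer before domains are assigned.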